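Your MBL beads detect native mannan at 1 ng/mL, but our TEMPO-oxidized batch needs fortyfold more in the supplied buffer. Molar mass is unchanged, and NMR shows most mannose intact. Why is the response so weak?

Part of the gap may be your buffer. Carboxylated mannan can need more calcium than native mannan to bind MBL well, even at the usual 5 mM. Nanograms of polymer cannot soak up millimolar calcium, but local calcium association or charge screening may matter. Titrate both mannans at 5, 30 and 100 mM calcium chloride, keeping each level through capture, washes and detection, with its own blanks. Compare them where the gap stops narrowing, and expect only partial recovery.

The rest is most likely oxidation hitting the residues MBL depends on. TEMPO attacks accessible primary alcohols, which in yeast mannan are on the side chains, including the terminal mannoses that MBL binds. Each contact is weak, and tight binding needs several at once, so modest losses can cost a lot while NMR still shows mostly intact mannose. If your readout uses a second MBL for detection, you pay that penalty twice. The remedy is lighter oxidation.

The added negative charge could also hinder binding to the beads. Run both mannans at 150, 225 and 500 mM NaCl with 5 mM calcium and constant pH. If the gap narrows, charge contributes and the saltier buffer should help. The 225 mM condition matches the ionic strength of 30 mM calcium in 150 mM NaCl, so equal recovery suggests general screening.

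Also check the stock concentration by quantitative NMR, as salt and water inflate the weighed mass, though hardly by fortyfold. Spiking native mannan into the oxidized sample will reveal any interfering carryover, which dialysis should remove.

I'd do the calcium series, salt comparison and spike together. If a gap persists and the spike recovers, that remaining loss of recognition is probably real, and a less oxidized batch should fall between the two. If you only need to quantify this material, calibrate against the same oxidized batch in the same buffer, because a native standard will badly underestimate it.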